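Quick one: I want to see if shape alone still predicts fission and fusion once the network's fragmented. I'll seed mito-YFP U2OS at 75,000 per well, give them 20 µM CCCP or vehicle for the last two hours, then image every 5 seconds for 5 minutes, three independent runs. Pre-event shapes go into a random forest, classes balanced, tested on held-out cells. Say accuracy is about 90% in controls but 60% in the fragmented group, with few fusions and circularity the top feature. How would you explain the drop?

My first thought is that fragmentation narrows the range of shapes, leaving the classifier less to work with. But I have to ask what else two hours of 20 µM CCCP does. It collapses the membrane potential within minutes, which activates OMA1 and cleaves the long OPA1 needed for inner membrane fusion, while Drp1-dependent fission is favoured. At this dose and duration, I expect that to affect essentially the whole network. A small mitochondrion that would normally fuse now cannot, whatever its shape, which fits the scarcity of fusions.

That also makes me doubt the labels. If true fusion is nearly abolished, many of the remaining apparent fusions may be fragments touching, and some apparent fissions may be those fragments parting. CCCP also acidifies the matrix and dims pH-sensitive YFP, making outlines less reliable. Balancing the classes cannot repair wrong labels, and it leaves few examples to learn from. Circularity could rank first because it reports swelling or ring formation in depolarised organelles, and a top feature means little when accuracy is only ten points above chance.

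I would therefore attribute the drop mainly to uncoupling, which disables fusion and degrades the event calls. It would not show that shape stops predicting events in a fragmented but functional network. To test that, I would shift morphology more gently, for example by partial OPA1 or mitofusin knockdown or modest Drp1 overexpression, choosing a level that leaves measurable fusion. I would confirm retained potential with TMRE, verify fusions by transfer of a photoactivatable matrix marker, and compare against controls matched for size range and event number. CCCP can stay as a depolarisation control.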